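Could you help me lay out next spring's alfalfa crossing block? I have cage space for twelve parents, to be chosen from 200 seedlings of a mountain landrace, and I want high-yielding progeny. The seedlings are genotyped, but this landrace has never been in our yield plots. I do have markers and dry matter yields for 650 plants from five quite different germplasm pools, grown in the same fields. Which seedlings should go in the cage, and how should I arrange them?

Your gain depends mostly on choosing the right twelve, so settle the ranking before the layout.

1. Remove field and year effects from yield, leaving genetic differences among pools intact.
2. Compute genomic relationships, G, across all 850 plants. Fit y = μ + u + e, with Var(u) = Gσ², and sort seedlings by predicted u.
3. Leave pool and principal components (PCs) out of the fixed effects. For an untested landrace, a pool term tends to worsen the order, probably by wasting information about alleles. PC slopes escape shrinkage and can occasionally scramble it.
4. Verify this, since other groups' findings vary. Drop each pool entirely, predict it under each specification, and correlate predictions with yields within it. Weigh the worst loss alongside the average, and add terms only if they help consistently. Random cross-validation can make all versions look equal.
5. Subtract the leading PCs' contribution from G. If little still connects the seedlings to the measured plants, consider a yield test before committing.

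Then clone the top twelve, avoiding close relatives, and randomize their positions in replicated blocks inside the cage.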